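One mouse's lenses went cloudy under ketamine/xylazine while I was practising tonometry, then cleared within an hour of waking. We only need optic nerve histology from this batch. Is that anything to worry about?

No, that sounds like the familiar reversible lens clouding mice get under ketamine/xylazine, and it shouldn't affect your optic nerve histology. Keep the mouse in the batch and note the episode in its record.

Anaesthetised mice stop blinking and their eyes protrude, so evaporation and cooling alter conditions at the front of the lens, with xylazine contributing. Clouding in both eyes that clears on waking is the typical pattern.

For your next practice session, a few habits will make it less likely:

1. Wet both eyes with saline or artificial tears as soon as the mouse is down, and repeat every few minutes. Wick away the excess from the corner before measuring, since pooled fluid can interfere with a rebound probe.
2. Keep the mouse on a pad at about 37°C until it is walking again.
3. Take readings promptly and at a consistent interval after injection, because pressure also changes with time under anaesthesia.
4. Apply lubricating gel once you finish each eye. This also protects against corneal drying, which can leave lasting damage.

If you are practising often, brief isoflurane gives a faster recovery, although it also affects pressure, so stick to one anaesthetic for real measurements.

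Have a quick look at this mouse tomorrow. Squinting, discharge or a white patch on the cornea would warrant fluorescein staining and a word with the vet. If the eyes are clear and comfortable, carry on as planned.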